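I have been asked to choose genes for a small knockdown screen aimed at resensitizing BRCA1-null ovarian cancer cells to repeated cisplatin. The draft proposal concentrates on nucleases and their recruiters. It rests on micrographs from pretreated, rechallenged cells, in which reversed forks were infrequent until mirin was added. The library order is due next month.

That gene selection assumes reversed forks are being degraded. Yet mirin also reduces detectable gaps and might send repriming forks toward reversal, so rescue could occur either way. Before ordering, I will measure nascent tract shortening on matched fibers, with and without mirin. I will also count reversal in BRCA1-complemented cells without mirin, comparing pretreatment plus challenge against challenge alone, and score internal gaps throughout. Mirin-sensitive shortening would justify the nucleases. Intact tracts, extra gaps and reduced reversal in complemented cells would move my screen toward PRIMPOL repriming.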